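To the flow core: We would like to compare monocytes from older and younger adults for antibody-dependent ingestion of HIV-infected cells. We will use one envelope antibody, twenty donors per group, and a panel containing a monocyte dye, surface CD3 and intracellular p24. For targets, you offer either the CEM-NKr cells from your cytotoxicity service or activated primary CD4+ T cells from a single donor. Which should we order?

Thanks for the request. Targets stuck to the outside of monocytes are the customary concern, but your surface CD3 stain is there to flag those.

Our attention goes to whether a target validated for being touched is also fit for being swallowed. Once an object exceeds what a cell can surround, capable and impaired cells may fail equally. The measurement then reflects the object and tells you little about the cells being compared.

CEM-NKr cells are larger than your donors' monocytes. Both age groups could therefore score at background, and you would spend forty donations concluding that age makes no difference, whether or not it does.

Please order the primary T cells. They are smaller and can support clear uptake in a protocol where infected CEM-NKr cells give none that is measurable. Size is probably the reason, but that remains an inference. Other groups have mixed results, so we recommend first checking both targets with monocytes from a spare donor.

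We would supply negatively selected CD4+ cells, activated for 48 hours and used three to four days after infection. Batches with 10–40% p24-positive cells are adequate. Plate 30,000 per well, coat for 30 minutes at 37°C, and add 90,000 labeled monocytes for three hours. Choose the dose from a 0.05–1 µg/mL pilot, and include both age groups with every target batch. For each donor, set the p24 gate without antibody and subtract the irrelevant-antibody percentage.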